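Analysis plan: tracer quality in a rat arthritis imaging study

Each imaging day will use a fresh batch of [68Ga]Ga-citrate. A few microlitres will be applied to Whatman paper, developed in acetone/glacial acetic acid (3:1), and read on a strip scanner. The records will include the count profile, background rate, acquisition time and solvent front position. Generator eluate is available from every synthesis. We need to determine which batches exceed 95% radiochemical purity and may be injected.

Purity will be obtained by ordinary integration of the two peaks. Paper can overstate gallium citrate purity when it is developed in aqueous acetate, because some free gallium can then travel with the product near Rf 0.95. Our solvent is acetone/glacial acetic acid, in which free gallium runs near 0.3 and the product near 1. The paper method will therefore be retained.

Published experience with these separations is not uniform, so the analyst will first run eluate and product separately and confirm that the eluate leaves the product region empty. The integration boundary will be fixed at the baseline between those control peaks, and all batches will be developed in the same way.

After background and decay correction, purity (%) will equal 100 × product counts / total strip counts. Batches above 95% will meet the purity requirement, with no adjustment for hidden free gallium. Colloid will be reported separately as the percentage of counts remaining at the origin of an iTLC-SG strip developed in acid-citrate-dextrose solution A.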